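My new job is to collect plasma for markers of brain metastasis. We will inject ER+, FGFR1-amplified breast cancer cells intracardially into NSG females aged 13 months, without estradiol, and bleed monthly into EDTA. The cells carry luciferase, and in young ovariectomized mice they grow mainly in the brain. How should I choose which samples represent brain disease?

I'd be borrowing a map of tumor sites from a different kind of host. A tissue that is inhospitable without a supplement in one animal may be hospitable in another, so the map may not transfer. Plasma collects material from everywhere, and if these older mice have tumors elsewhere, I could mistake a marker of general burden for a brain marker.

That is a real prospect. For unknown reasons, mice past a year can support these cells in both body and brain without estradiol, and ovariectomy wouldn't prevent it. I should expect few brain-only donors, if any.

I'll image head and body separately at each bleed, set systemic humane endpoints, and confirm sites with brain sections and ex vivo organ checks. Then I'll compare plasma from mice with similar body burdens but different brain burdens, after a pilot to see whether enough such animals arise.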